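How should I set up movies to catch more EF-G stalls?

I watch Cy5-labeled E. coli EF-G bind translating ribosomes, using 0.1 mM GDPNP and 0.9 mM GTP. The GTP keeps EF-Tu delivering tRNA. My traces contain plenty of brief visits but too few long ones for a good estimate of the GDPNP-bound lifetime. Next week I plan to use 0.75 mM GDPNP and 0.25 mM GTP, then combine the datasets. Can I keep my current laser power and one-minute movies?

Plan for stalls that are several times longer, and keep the datasets separate. EF-G appears to escape by swapping GDPNP for GTP while still on the ribosome. With more analog around, it more often recaptures GDPNP and stays stalled.

An unvalidated planning guide is τ ≈ τ0(1 + R), where R is GDPNP:GTP and 1/τ0 is the analog's dissociation rate. Your change predicts nearly fourfold longer stalls, and you should allow another factor of two. Record for several minutes and dim the laser until the bleaching lifetime is about ten times the longest expected lifetime.

Add a 1:2 mixture and a GTP-only control, keeping total nucleotide at 1 mM. Fit two exponentials to each condition by maximum likelihood, censoring truncated events and letting both the slow fraction and slow lifetime vary.

If only the fraction grows, the data fit departure with analog still bound. If the lifetime grows too, and fluorescence stays continuous, exchange is supported, though only indirectly. In that case, quote each lifetime with its ratio.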